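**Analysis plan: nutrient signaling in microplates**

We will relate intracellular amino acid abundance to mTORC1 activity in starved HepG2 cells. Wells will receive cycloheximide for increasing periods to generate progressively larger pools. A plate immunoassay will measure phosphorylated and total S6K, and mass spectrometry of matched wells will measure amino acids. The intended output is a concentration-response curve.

A curve fitted straight away would credit amino acids with any effect of losing NPRL2, a GATOR1 subunit that restrains mTORC1. Its half-life under cycloheximide is approximately 15 minutes when tagged and overexpressed, while endogenous turnover is uncertain.

We will therefore also blot NPRL2, using a depletion-validated antibody, after 0, 5, 10, 15 and 30 minutes of drug or vehicle. Only increases preceding its decline will be tentatively attributed to amino acids. Otherwise, we will report a translation inhibition response and build the curve by drug-free amino acid addition.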